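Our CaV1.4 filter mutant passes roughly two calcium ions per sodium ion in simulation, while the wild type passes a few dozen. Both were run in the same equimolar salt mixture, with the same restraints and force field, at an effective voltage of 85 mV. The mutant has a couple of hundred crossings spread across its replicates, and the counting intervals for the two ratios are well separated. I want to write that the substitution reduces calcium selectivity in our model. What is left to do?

Dismissing the low ratio as a voltage artifact would throw away a sound result. That artifact arises when mixtures are driven at around 200 mV, where even a wild-type pore can lose its simulated preference, and it confounds comparisons between runs at different voltages. Both of your constructs ran at 85 mV, and the wild type remains selective there. Go ahead and write that the substitution reduces selectivity in the model. Give the crossing counts, each ratio with its 95% interval, and the shared conditions.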